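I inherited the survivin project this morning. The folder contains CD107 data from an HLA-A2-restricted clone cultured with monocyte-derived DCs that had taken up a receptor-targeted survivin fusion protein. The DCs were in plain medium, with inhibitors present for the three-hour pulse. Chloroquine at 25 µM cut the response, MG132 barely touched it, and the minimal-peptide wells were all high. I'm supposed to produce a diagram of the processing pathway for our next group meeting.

My instinct is to draw an arrow through the endosome, but what do those uniformly high peptide wells prove? They could simply be saturated. Chloroquine can take surface HLA-A2 down without moving that control, and I see no class I staining in the folder. The effect isn't well established, so I need to look in our cells. Until then I can only say that chloroquine inhibits, through processing, MHC-I supply or both.

Staining comes first, then. I'll reproduce each drug exposure and activation state, check viability, and compute each donor's drug-to-vehicle ratio of background-subtracted HLA-A2. I'll also titrate the peptide down to the fusion protein's response and compare treatments there.

Plain medium bothers me too. MG132 might matter once TLR4 is engaged. I'll run it beside epoxomicin and a cathepsin S inhibitor, with and without 100 ng/ml LPS. The LPS goes in with the protein, since overnight maturation could cost me the uptake receptor. I'll read CD107a/b at 45 minutes and interferon-γ the next morning.

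My diagram will need two panels, based only on drugs that spare HLA-A2. Any cytosolic arrow stays dashed until both proteasome inhibitors and TAP blockade agree.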